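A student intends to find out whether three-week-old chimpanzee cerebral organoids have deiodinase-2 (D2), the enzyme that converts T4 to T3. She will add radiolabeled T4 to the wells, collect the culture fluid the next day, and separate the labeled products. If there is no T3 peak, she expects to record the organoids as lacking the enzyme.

**1. Would a missing peak justify her conclusion?**

No. Human day-20 cerebral organoids, grown from male iPSCs by one protocol, give no detectable labeled T3 in the fluid, yet show active D2 once sonicated. Chimpanzee tissue may differ, but that is good reason to check her readout against a sonicate.

**2. How should she measure the enzyme?**

She should sonicate washed organoids of one age on ice and measure protein. A starting reaction is 50–100 µg protein, 0.5 µM T4, 20 mM dithiothreitol and 100,000 cpm freshly purified outer-ring ¹²⁵I-T4 in 200 µL, for 1–3 hours at 37°C. After chromatography, activity is 2 × the fraction of counts in T3 above tissue-free blanks × total pmol T4 ÷ (mg protein × hours). Her pilot should confirm linearity and less than 20% T4 consumption.

**3. Suppose only the sonicate yields T3. What should she write?**

Living cells might hold their T3, degrade it through deiodinase-3, or make very little, and this result cannot separate those possibilities. She should write that the organoids have D2 capacity, and leave production in living cells unclaimed.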